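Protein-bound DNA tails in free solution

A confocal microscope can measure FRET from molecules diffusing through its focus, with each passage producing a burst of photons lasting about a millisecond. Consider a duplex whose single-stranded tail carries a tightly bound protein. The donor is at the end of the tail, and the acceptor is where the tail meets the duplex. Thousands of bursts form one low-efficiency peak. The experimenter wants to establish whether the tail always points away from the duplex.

Compare acceptors at the junction and roughly four and eight base pairs into the duplex before calling the tail extended. Keep the donor and solution conditions fixed. A tail can fold toward a site away from the junction dye and still give low FRET, whichever instrument records it.

Efficiency follows E = 1/[1 + (r/R0)^6], where r is dye separation. With a Förster radius R0 of 5.4 nm, about 2 nm separates efficiencies of 0.4 and 0.9. Moving the acceptor four or five base pairs shifts it about 1.5 nm and nearly to the opposite face, which can expose a hidden approach.

Measure bare and bound samples for each placement, and use alternating excitation to exclude molecules lacking an active acceptor. Look for a minor high-FRET population, and check that it persists at saturating protein. Bursts are too short to time slow excursions, so use immobilized molecules for those kinetics.

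The supporting evidence comes from one protein–DNA system, so find the best position empirically. With one placement, looping elsewhere remains possible.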